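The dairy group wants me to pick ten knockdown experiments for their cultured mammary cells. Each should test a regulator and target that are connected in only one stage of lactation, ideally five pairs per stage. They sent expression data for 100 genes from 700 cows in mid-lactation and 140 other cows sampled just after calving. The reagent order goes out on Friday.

This order depends on ranking network differences well. With one graph per stage, I could waste reagents on weak shared links that only the 700 cows expose. I need edge frequencies over many refits.

For the mid-lactation picks, I'll resample with replacement at 700 and at 140, then sort by mid-lactation frequency minus calving frequency. Evening up the herds sounds fair, but it would weaken the very links I'm hunting, usually by more than the fairness is worth.

For the calving picks, evening up leaves my signal alone. I'll take the calving bootstrap frequency and deduct the frequency across random sets of 140 mid-lactation cows, chosen without replacement. That should match or better the AUROC.

With just five slots, though, precision counts, and there the advantage is uncertain. I'll simulate realistic networks at these herd sizes, compare both deductions on precision-recall area, and fix cutoffs before choosing. I'll check oriented edges especially, since a reversed arrow means silencing the wrong gene. Even top mid-lactation picks could still be shared, and I'll say so.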